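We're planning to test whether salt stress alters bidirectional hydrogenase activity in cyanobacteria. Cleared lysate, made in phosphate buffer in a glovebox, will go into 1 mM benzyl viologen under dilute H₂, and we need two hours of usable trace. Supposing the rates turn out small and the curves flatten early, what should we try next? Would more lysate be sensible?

Your enzyme enters the well together with all the cell's other soluble contents. When some of those hinder a reaction, adding more sample raises the dose of hindrance too. Nanopore sequencing offers a comparison: impure DNA from blood cultures can rapidly shut down the pores that read it, probably because contaminants come through the extraction. The answer there is a cleaner preparation.

For you, the suspects are small inhibitors or residual oxygen in the lysate, though neither is proven. Untreated extract tends to stop after roughly 30 minutes, so you'd underestimate activity and might hold the salt responsible.

A glovebox alone may not keep hydrogenase working, so change the preparation first. Pass 0.5 mL of lysate through a 5 mL desalting column equilibrated with anoxic buffer. Still in the box, dilute to 0.5 mg/mL protein and add reduced glutathione to 2.5 mM. Expect about twice the maximal rate, with activity lasting past two hours. Make the glutathione fresh, since its oxidized form lowers rates.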